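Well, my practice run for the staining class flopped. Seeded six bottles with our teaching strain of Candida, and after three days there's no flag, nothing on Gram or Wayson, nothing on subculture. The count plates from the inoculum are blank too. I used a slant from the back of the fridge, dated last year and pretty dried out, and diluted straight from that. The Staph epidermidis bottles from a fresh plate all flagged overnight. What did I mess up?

Your Candida slant was almost certainly dead, or so nearly dead that dilution left nothing viable. The blank count plates put the problem before the bottles, and the staph shows that the system works. Overdilution is the runner-up, since a yeast suspension holds roughly 30 to 100 times fewer cells than a bacterial one of equal turbidity.

For the next run:

1. Streak frozen stock or a fresh QC culture onto Sabouraud agar and incubate at 30 to 35°C for 24 to 48 hours. Streak the old slant heavily alongside it. Little or no growth confirms the cause, while heavy growth points to the dilution.
2. Suspend fresh colonies in saline to 0.5 McFarland, about 1 to 5 million CFU/mL. Vortex before each transfer, because yeast settles.
3. Make two successive 1:100 dilutions and add 1 mL to each aerobic bottle, with blood if your protocol uses it.
4. Plate 0.1 mL of the final dilution, expecting about 10 to 50 colonies.

C. albicans should flag in one to two days, though C. glabrata can take longer. If time is short, seed from the first dilution instead. If the slant is your only stock, cover it with broth for a few days, subculture and confirm the identity of anything that grows.

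Once it works, freeze glycerol stocks and fix spare smears as a backup for class.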